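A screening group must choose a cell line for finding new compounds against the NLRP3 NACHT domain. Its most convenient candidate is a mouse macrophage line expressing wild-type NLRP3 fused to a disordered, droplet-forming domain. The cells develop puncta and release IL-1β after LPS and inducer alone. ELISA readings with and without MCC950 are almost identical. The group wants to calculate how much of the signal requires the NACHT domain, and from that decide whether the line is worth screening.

Start with how a reading arises. Write the vehicle signal as V = N + B, where N requires a working NACHT domain and B bypasses it. Suppose a drug blocks a fraction e of N and leaves a fraction s of general cell function intact. In this simple model, the treated signal is T = s[(1 − e)N + B], so

R = 100 × T/V = 100s(1 − eN/V).

Taking 1 − R/100 as the NACHT-dependent share assumes that both s and e equal 1. Yet R = 100 can mean either N = 0 or e = 0. The latter is plausible here, because MCC950 holds NACHT closed and scaffold-driven clustering probably loosens that conformation. Neither an intact binding site nor dosing before expression guarantees inhibition. Each unknown therefore needs its own measurement.

1. Establish whether e is in doubt by imaging and measuring release with and without nigericin. Puncta combined with trigger-free signaling are the warning.
2. Exclude inactive MCC950 using nigericin-stimulated wild type and constitutively active R258W. Both should respond.
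3. Seek a nonzero e through other mechanisms. Beside 0.1–10 µM MCC950, titrate 0.5–2.5 µM oridonin, 0.1–0.5 µM RRx-001, 1.5–6 µM CY-09 and 0.3–1.25 µM G5. Add them 30 minutes ahead of LPS and inducer, sample about 11 hours later, and compute R against each construct's own vehicle.
4. Keep s near 1 by choosing doses that spare a trimerized pyrin domain, for which N = 0.
5. Test N independently with a Walker A mutant of the fusion, expressed at a similar level.

If the other drugs lower R and the mutation removes the signal, N accounts for essentially all of V. The line is then usable, although it may miss compounds that act like MCC950. If nothing lowers release, suspect direct pyrin clustering and choose another line. The loosening has not been measured directly and support is confined to a few mouse constructs, so repeat these steps for each candidate.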